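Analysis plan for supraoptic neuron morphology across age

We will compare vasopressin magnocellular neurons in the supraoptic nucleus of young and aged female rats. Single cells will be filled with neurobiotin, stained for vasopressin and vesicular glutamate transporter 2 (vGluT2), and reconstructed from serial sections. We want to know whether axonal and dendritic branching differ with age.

Branch counts arise when a person follows tracer-filled fibers and assigns each tree to a compartment. One wrong assignment moves all of that tree's branches into the other total. Paraventricular vasopressin cells in males can bear several axon-like processes, and since it is unclear whether our cells do, we will not assume one axon per cell.

**Tracing.** We will follow every process from its origin across neighboring sections at 100×, including those that emerge from proximal dendrites.

**Classification.** Pituitary-directed fibers will be main axons, and their offshoots will be collaterals. Independently arising processes will be termed axon-like when they show a long course of uniform thickness, extensive thin beaded branching, or vGluT2. Remaining short, finely beaded processes will be ambiguous. All four classes will be kept apart from ordinary dendrites.

**Counting.** Cells will be scored "multiple" for at least two qualifying origins traced without interruption, "one detected" for one, and "unresolved" when none qualifies or continuity is lost.

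**Comparison.** We will report each fill's extent and compare origins and branch points per class between ages, first excluding and then including ambiguous processes.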